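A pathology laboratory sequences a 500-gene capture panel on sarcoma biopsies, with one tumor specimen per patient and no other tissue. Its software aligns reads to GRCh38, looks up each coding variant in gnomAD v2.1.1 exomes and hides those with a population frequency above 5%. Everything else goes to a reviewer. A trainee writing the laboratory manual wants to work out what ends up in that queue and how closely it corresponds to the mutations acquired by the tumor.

Tumor reads contain both inherited and acquired variants, whether the capture covers a panel or an exome. The software hides an inherited allele only if a matching record exists and its frequency exceeds 5%. Therefore:

P(removed) = P(listed) × P(above 5% | listed).

For a very common allele, a large database pushes the second factor toward one. The first can depend on coverage, indel calling, quality control and liftover, which sample size does not guarantee. An unlisted polymorphism thus survives in every carrier and resembles a recurrent mutation.

The remedy is to raise the first factor. Normalize variants, use current releases and record absence as unknown. Remove a variant when its highest ancestry-matched frequency across gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes and local panels exceeds 5%.

Updating can increase exome removals by tens of percent. The size for panels is uncertain, so calculate 100 × (new removed − old removed) / old removed on identical calls. Review removals for lost mutations, and flag survivors when most carriers have allele fractions of 40–60%. Confirming somatic origin requires matched normal tissue.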